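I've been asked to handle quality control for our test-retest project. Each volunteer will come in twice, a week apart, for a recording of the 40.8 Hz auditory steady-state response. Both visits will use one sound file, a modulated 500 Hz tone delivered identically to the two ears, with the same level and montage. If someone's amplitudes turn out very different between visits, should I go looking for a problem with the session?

Is there any stimulus reason to expect a mismatch? There would be if one condition switched interaural phase at 6.8 Hz, which raises the average 40.8 Hz response over a diotic control even with the envelope unchanged. But both of my visits use the same diotic tone, and nothing switches. Amplitudes should therefore agree within ordinary retest variation, and a large gap deserves attention. I'll keep 40.8 Hz, flag large mismatches, and check those sessions for poor electrode contact, earphone fit, noise, rejected epochs and drowsiness.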